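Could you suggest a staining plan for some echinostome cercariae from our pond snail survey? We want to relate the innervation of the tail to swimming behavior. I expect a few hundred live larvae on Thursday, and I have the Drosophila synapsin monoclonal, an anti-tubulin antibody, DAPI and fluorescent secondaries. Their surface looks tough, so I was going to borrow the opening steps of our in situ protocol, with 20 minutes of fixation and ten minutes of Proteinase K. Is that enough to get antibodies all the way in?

Prepare your main batch with a two-hour fixation followed by SDS, and omit the Proteinase K. In schistosome cercariae, the enzyme impairs synapsin staining, most likely by destroying the epitope. Just five minutes at 2 µg/mL often removes neural tubulin labeling too, while sparing flame cells. Your plan could therefore give you bright specimens whose tails appear to have no nerves.

1. Add an equal volume of 8% formaldehyde in artificial pond water to the suspension, mix vigorously, and leave for 2 hours.
2. Rinse in PBSTx (PBS with 0.3% Triton X-100). Recover the larvae by settling or spinning for a few seconds.
3. Treat with 1% SDS in PBS for 20 minutes. I would use room temperature to keep the SDS dissolved.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Incubate with each primary in a separate tube overnight at 4 °C.
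6. Wash for over 2 hours, then add fluorescent secondary at 1:400 to 1:500 overnight at 4 °C.
7. Wash, counterstain with DAPI, and mount.

Look for a central neuropil ringed by nuclei and for continuous cords. If these are dim, try tyramide amplification. Use a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop in fluorescein tyramide at 1:50. Adding digestion risks removing whatever signal you have.

This advice rests on qualitative observations in schistosome larvae, so check that it transfers to your species. Set aside a small aliquot for each antibody, digest it for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBSTx, and post-fix for 10 minutes in 4% formaldehyde. Compare it with the undigested animals, scoring nerves and flame cells separately. If you later combine markers, prepare the sample to suit the more sensitive one.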